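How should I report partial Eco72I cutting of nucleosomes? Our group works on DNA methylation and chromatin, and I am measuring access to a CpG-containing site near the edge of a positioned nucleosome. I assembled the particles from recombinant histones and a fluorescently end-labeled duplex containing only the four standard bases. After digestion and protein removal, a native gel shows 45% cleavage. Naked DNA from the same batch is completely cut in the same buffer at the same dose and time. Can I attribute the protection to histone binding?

Yes, the ordinary accessibility interpretation applies.

A half-cut Eco72I lane needs more thought when the DNA could be hemimethylated, as it might be after a methyltransferase reaction or after a methylated strand is annealed to a plain one. A methyl group on either strand gives partial protection, with very roughly half being cut in 16 hours at 1.8 units per pmol. In that situation you would need hemimethylated standards to learn how much protection came from the DNA itself.

Your duplex contains only standard bases, and nothing in the assembly can methylate it. Complete digestion of the naked DNA confirms that the site is cleavable.

Subtract the gel background, divide the labeled product signal by the sum of product and intact signals, and report 45% cleavage together with the enzyme concentration, temperature and time. As in any accessibility assay, check the undigested assembly for free DNA, which would add to the cut fraction. If you want to compare how readily different particles expose the site, collect a time course and compare rates.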